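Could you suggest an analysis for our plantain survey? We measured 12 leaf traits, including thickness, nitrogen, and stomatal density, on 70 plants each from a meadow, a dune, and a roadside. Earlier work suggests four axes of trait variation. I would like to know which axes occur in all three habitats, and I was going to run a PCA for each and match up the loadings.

Fit the habitats together and ask what identical loadings cost. Separate PCAs each absorb their own noise, so exactly shared axes can miss a congruence cutoff of .95 about half the time, even after the most favorable rotation.

Standardize within habitats and write Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with 4−s common loading columns in C and s local columns in Bᵢ. Start C from a pooled PCA and Bᵢ from each habitat's residuals. Take the SVD Xᵢ[C, Bᵢ] = UDVᵀ and set the scores to Fᵢ = √70·UVᵀ. Regress the stacked data on the common scores to update C, and each habitat's data on its local scores to update Bᵢ. Repeat until stable.

Plot explained variance for s = 0 through 4, and keep the smallest interpretable s beyond which it barely rises. Report C as shared, rotating it separately from Bᵢ.

Performance with so few groups is untested, and similar local axes can pass as common. Compare several starts and neighboring solutions, and try simulated surveys where you know the answer.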